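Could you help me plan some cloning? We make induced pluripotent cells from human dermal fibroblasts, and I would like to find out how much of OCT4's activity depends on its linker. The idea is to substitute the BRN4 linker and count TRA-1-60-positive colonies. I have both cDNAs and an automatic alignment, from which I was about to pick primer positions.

Put the downstream junction immediately ahead of each parent's complete basic cluster, and let the chimera be whatever length results. These arginine and lysine runs begin the homeodomain, and their lengths vary among POU proteins. Software can push the first residue of a longer run into the linker. Your primers would then extend OCT4's cluster, and you would blame any lost colonies on the linker.

1. Use structures or models to find the last equivalent residue of the POU-specific domains, and begin the exchange after it.
2. Highlight each parent's whole run, including anything ahead of the annotated homeodomain.
3. Line up both ends of the runs, with a gap within the shorter one.
4. Join the last BRN4 residue before its run to the first residue of OCT4's run.
5. Translate both junctions and confirm that the cluster is exactly OCT4's.

If a residue could reasonably belong to either element, clone it both ways. Compare those versions with wild type at matched expression, and credit the linker only with the loss they share.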